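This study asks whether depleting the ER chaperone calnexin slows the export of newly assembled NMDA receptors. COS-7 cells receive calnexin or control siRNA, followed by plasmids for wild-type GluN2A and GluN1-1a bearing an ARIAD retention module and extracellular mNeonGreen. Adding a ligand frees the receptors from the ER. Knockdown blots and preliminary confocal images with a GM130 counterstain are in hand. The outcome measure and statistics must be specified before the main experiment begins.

Surface receptor staining 60 minutes after release should be the primary outcome, subject to the qualification run below. In HEK293 cells, GluN1/GluN2A arrives at the plasma membrane by then with no discernible gain in GM130 colocalization, in contrast to GluN1/GluN3A. If COS-7 cells behave similarly, a Golgi outcome would be flat in both groups and could wrongly suggest that calnexin is dispensable.

**Qualification run.** The evidence is narrow, laboratories disagree, and transfer to COS-7 cells cannot be assumed. The analyst will therefore examine both outcomes in control cells at 0, 30, 60 and 120 minutes. Golgi enrichment is defined as mean receptor intensity inside the GM130 mask divided by mean intensity outside. GluN1/GluN3A at 0 and 30 minutes will serve as the positive control. A rise in that control, together with surface arrival but no enrichment of GluN1/GluN2A, will confirm the primary outcome. Enrichment will be retained only if GluN1/GluN2A itself shows an increase.

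**Samples.** Tagged GluN1-1a and untagged GluN2A will be cotransfected at 1:2. After roughly 24 hours, each siRNA group will receive either 1 µM ligand or none for 60 minutes. Cells will undergo seven minutes of fixation in 4% paraformaldehyde, nonpermeabilized labeling with anti-mNeonGreen and a far-red secondary, and a second fixation.

**Acceptance criteria.** Surface signal must be negligible in unreleased cells and in released cells lacking GluN2A.

**Calculation.** Each whole cell's score is (surface signal − background) / (native mNeonGreen − background), normalized to the released control-siRNA mean. The target is a minimum of 50 cells per condition, drawn from independent transfections.

**Statistics.** Log scores will be modeled on siRNA, ligand and their interaction, accounting for transfection batch.

**Interpretation.** A lower score will be reported as reduced surface delivery, which does not isolate ER exit. A similar steady-state deficit will support an early defect, and antibody uptake will test whether depletion alters internalization.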